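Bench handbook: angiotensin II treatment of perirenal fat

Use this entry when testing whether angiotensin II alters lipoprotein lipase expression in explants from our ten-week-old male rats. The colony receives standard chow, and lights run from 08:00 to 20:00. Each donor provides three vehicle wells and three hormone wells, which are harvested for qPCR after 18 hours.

These readings come from fat whose responsiveness reflects its state at dissection, probably through its phospholipase C β4 content.

1. Begin euthanasia at 14:00. Expect suppression in fat collected six or twelve hours after lights-on, but not at lights-on or mid-dark.
2. Provide chow until euthanasia, because fasting can erase the response.
3. Decline 10:00 and 11:00 bookings even for fed rats, because those untested hours sit near an unresponsive one.
4. Compare 08:00 and 14:00 collections before your first series, because support for this window is still limited.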